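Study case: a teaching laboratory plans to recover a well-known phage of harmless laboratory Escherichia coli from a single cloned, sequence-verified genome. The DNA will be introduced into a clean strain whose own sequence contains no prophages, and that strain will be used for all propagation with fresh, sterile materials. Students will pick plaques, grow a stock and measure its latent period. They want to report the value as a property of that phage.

Pick a well-isolated plaque and propagate it on the same clean strain. Routine purification is enough here.

Question 1. When would plaque picking be too little evidence for a single phage?

It falls short for a new isolate whose starting contents are unknown. Two dissimilar genomes can remain in a stock after three or more plaque purifications and cesium chloride banding, with only one particle form visible. This is known from one freshwater cyanophage stock, and its cause and frequency are unresolved. For a new isolate, one would assemble all reads de novo and count genomes. If several appeared, one would test single-plaque lysates and uninfected host by genome-specific PCR.

Question 2. Which fact settles the present case?

There is no source of a second genome. The phage starts as one verified clone, and it only ever grows in a clean host without prophages. Whatever keeps two genomes together in a mixed stock, both must get into it first. A search for co-occurring phages is therefore unnecessary for this exercise.

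Question 3. How should the students proceed, and what may they report?

They should introduce the DNA and plate the cells in a lawn of the host, alongside a control given no DNA. The control should have no plaques. They then pick an isolated plaque, replate it, and grow a lysate from a fresh plaque. After filtering the lysate, they determine its titer.

For the growth curve, they let phage adsorb to an excess of cells, remove unadsorbed phage and dilute the culture to limit further infection. They sample at regular intervals and plate each sample promptly. The latent period runs from infection until the plaque count begins to rise.

They should report that value as the latent period of the cloned phage on this host under their growth conditions.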